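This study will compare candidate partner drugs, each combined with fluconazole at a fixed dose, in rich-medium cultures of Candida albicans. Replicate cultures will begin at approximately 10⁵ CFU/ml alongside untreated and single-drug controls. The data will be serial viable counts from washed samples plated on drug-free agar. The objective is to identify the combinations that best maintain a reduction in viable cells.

The primary outcome will be log₁₀ CFU/ml at 72 h. Early kill is unsuitable for this objective because partners that are alike at 24 h can diverge, as happens when cyclosporin A cultures resume growth and brefeldin A cultures remain suppressed.

Counts will be collected at 0, 24, 48 and 72 h irrespective of turbidity, with late dilutions extensive enough to quantify dense cultures. An undiluted 100 µl plate will set the detection limit at 10 CFU/ml. That value will replace undetectable counts, and quantities derived from it will be shown as bounds.

Net kill will be the baseline log₁₀ count minus the 72 h log₁₀ count, with at least three logs classed as fungicidal. For cultures yielding colonies at 72 h, rebound will be the final log₁₀ count minus the lowest, interpreted against replicate variation. Killing at 24 h will be tabulated separately and will carry no weight in the ranking.

The combination with the lowest primary outcome will advance. If several are undetectable at 72 h, they will advance together as a tie.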